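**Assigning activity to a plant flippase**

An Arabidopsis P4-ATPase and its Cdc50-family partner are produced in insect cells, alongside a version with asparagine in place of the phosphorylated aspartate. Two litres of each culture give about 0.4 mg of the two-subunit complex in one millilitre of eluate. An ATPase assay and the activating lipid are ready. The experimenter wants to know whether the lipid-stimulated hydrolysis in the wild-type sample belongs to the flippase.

An inactive mutant is informative only when its preparation resembles the wild type in everything except catalysis. Aspartate substitutions sometimes fail this requirement by lowering expression of both subunits, which also depletes contaminants that accompany them. Yeast Drs2p D560N behaves this way, and the well-expressed dephosphorylation mutant E342Q is preferred for that enzyme.

Here, equal culture volumes have supplied equal amounts of complex at the same concentration. The yield ratio is one, so the aspartate mutant is suitable as it stands. There is no reason to build another construct, enlarge the culture or concentrate the eluate.

Proceed with the ordinary comparison. Assay equal volumes of the two eluates, each with and without the activating lipid, over a period in which hydrolysis is linear. Subtract the unstimulated rate from the stimulated rate and divide by the mass of complex added. If the backgrounds are similar and only the wild type responds to lipid, assign the stimulated activity to the flippase. Repeat preparations can use the same two-litre scale.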